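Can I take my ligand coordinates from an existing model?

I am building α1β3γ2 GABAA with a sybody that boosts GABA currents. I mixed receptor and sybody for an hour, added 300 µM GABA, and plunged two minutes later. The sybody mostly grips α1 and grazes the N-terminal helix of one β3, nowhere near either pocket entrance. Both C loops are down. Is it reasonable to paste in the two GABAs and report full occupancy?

Best answer: Hold off, especially at the pocket whose loop C belongs to the grazed β3. Your sybody had an hour to push that subunit toward its agonist-bound shape with no GABA around. It could have lowered the lid remotely and locked GABA out. I would predict one filled site and one closed, vacant site, and the backbone would look much the same either way.

Refine in C1 and leave the ligands out. Pick a threshold at which GABA is obvious under the untouched β3, then move to the other pocket without changing it. A blank there is meaningful only if the nearby aromatic side chains look equally good. Even then, low occupancy remains possible.

The most useful experiment is to repeat the preparation with GABA preincubated before the sybody. If density appears only in that version, you have support for kinetic exclusion. If both versions lack it, consider competition, negative cooperativity or weak local resolution.

This idea rests on very little structural evidence, with no measured entry rates, so let your own maps decide what you build.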